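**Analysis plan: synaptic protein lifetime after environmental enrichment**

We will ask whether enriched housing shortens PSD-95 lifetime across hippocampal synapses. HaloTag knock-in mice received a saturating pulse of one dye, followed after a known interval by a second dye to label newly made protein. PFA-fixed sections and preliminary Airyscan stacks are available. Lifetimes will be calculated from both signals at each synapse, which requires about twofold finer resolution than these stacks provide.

Assuming steady abundance and exponential turnover, lifetime is τ = −Δt / ln[P/(P + C)], where Δt is the interval and P and C are calibrated, background-subtracted pulse and chase concentrations from registered images. Unequal loss of these pools would bias τ, and even equal loss could hide dim synapses.

We will therefore expand without SDS/heat or protease, as both can dislodge dye-bearing protein. Sections will receive 1 hour of anchoring in 0.033 mg/ml acryloyl-X, then 30 minutes on ice in PBS-based monomer solution (2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED, 20 µg/ml 4-hydroxy-TEMPO). Gelation for 1 hour at 37°C will be followed only by three 1-hour pure-water washes. Water takes intact tissue in this gel to approximately twofold, whereas PBS would leave more synapses merged.

Because other laboratories' outcomes are inconsistent, the cohort will proceed only after one section shows roughly doubled landmark distances, no fractures or distortion, and preserved regional fluorescence totals in both channels. Housing groups will be compared with the mouse as the replicate.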